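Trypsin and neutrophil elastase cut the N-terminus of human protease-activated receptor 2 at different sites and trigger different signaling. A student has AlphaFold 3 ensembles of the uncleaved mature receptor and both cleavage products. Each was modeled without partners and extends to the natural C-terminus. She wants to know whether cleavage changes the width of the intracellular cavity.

1. Most people would first discard the low-confidence coordinates and measure what remains. Why is that insufficient?

The predictor may have seated the disordered C-terminal tail in the effector cavity as a substitute partner. Helices arranged around it keep their positions when its coordinates are discarded, so an apparent cleavage effect could come from the tail.

2. What should she do instead?

She should note which models have inserted tails, then remove the tail from all three inputs at one shared position just after helix 8. After predicting about 100 new models per form, she should plot the Cα distance from 3.50 to 6.36 against that from 5.58 to 8.47, marking experimental active and inactive structures. Comparing old and new plots reveals the tail's influence, whose size is not known beforehand.

3. If one form stays open, has she shown that it is active?

No, because persistent opening could reflect either its N-terminus docking in the ligand pocket or training bias. Differences among the shortened forms are hypotheses for recruitment assays or conformational sensors.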